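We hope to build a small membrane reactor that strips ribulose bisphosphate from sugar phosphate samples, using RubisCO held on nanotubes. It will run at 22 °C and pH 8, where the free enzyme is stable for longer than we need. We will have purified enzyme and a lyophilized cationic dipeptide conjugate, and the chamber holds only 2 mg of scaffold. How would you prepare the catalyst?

People usually ask first whether the support will stabilize the enzyme enough, but yours already outlasts the job unaided.

The open question is at what point in the support's formation the enzyme should join it. A material that builds itself from solution presents two different things to a protein, dispersed molecules and an ordered surface, and compatibility has to be judged for each.

With RubisCO and these conjugates, the dispersed molecules inhibit, while the surface binds the enzyme with little harm. Combining everything at the outset would give at best about 0.1 mg of active enzyme per milligram of scaffold, against as much as 1 mg on purified tubes. Your small chamber could then let substrate through, and the reactor would seem undersized.

Prepare bare tubes, wash out the monomer, and load afterwards. Dissolve the powder at 10–20 mM in buffer, sonicate briefly, and wait three days at room temperature. Centrifuge for an hour at 4 °C and about 400,000 g, keeping only the pellet. In fresh buffer, combine about 0.8 mg/mL tubes with up to 1 mg/mL RubisCO, since it precipitates above about 2 mg/mL. After 16–20 hours at 4 °C, pellet the loaded tubes and resuspend them for the chamber.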